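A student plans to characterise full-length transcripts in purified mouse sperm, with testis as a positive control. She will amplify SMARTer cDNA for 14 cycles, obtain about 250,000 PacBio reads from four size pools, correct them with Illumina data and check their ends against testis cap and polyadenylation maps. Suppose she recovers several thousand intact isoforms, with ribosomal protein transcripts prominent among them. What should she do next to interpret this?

She should move on to functional analysis and comparison with testis. She can collapse the isoforms to genes, test for Gene Ontology enrichment against testis-expressed genes matched for abundance and length, and classify the isoforms as known or novel. The Illumina data will show which are relatively enriched in sperm.

Could 250,000 reads be too few to support this? Even if only half are full-length, that gives roughly tens of reads per recovered isoform on average, although unevenly spread. Deeper sequencing would mainly add rare isoforms. It would not remove those already seen from cap site to polyadenylation site, or displace well-represented ribosomal protein transcripts. Depth therefore limits claims about absence and total numbers, and her main finding relies on neither.

She can conclude that sperm contain at least several thousand intact isoforms. If the enrichment test confirms the prominence of ribosomal protein transcripts, that suggests they are preferentially retained during sperm maturation, and makes them good candidates for functional follow-up.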